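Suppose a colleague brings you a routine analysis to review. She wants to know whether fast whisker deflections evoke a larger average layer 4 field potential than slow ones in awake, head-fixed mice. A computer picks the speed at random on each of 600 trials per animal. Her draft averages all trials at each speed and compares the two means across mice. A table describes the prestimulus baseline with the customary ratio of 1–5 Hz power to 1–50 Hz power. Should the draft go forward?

A hasty verdict would fault the 1–5 Hz ratio and send her off to rebuild an analysis that is already right. That ratio does cause trouble when it is used to predict individual whisker responses in awake mouse barrel cortex. There it understates predictability, and choosing the numerator band for each recording by cross-validation raises held-out variance explained by about half.

Her result, however, is a difference between averages, with speed assigned at random. The state of the cortex before a trial has no influence on which speed is delivered, so it cannot systematically favor either condition. That holds whether the informative part of the baseline reflects wakefulness, gamma activity or movement. The ratio never enters her estimate, and she makes no claim about how predictable single responses are. In the table it simply describes the share of slow power, which it measures correctly.

Approve the draft as written. She should report the mean fast-minus-slow difference with its confidence interval across mice, and leave the 1–5 Hz ratio in the table.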